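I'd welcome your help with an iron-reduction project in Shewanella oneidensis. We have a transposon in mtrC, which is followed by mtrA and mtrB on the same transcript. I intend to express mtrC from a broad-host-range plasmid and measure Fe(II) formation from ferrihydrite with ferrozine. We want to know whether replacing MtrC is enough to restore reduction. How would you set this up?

Build the experiment around blots for MtrA and MtrB in the complemented strain. Your transposon may silence both, and a plasmid carrying only an interrupted gene can bring a downstream protein back. We know this from Cel48F in Clostridium cellulolyticum, for one cipC insertion and one plasmid. Whether Shewanella does it needs checking. Empty vector would not expose it, nor would repeat transformations, which in practice can all give affected clones.

1. Assay wild type, mutant, empty vector and complemented mutant, and harvest cells from those same cultures.
2. Immunoblot equal loads for both proteins, with a wild-type dilution series to establish sensitivity.
3. If the mutant's downstream RNA and proteins are normal, interpret rescue as usual. Also credit MtrC if reduction recovers while both proteins stay absent.
4. If either disappears in the mutant and returns with the plasmid, treat the rescue as confounded.

In that last case, seek an equally polar allele that leaves MtrC functional. This tactic has been used, although not benchmarked. Normal reduction would support MtrC's role, whereas poor reduction would leave it unresolved. Don't report MtrC as sufficient from the confounded rescue.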